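On a quick look, I'd have called the Aspergillus hmbB mutant sterile. It barely fruits on standard taped plates, where wild type thrives. But deep, unsealed agar allows some full-sized fruiting bodies, probably by restricting oxygen just enough. So a flourishing control only tells me that the conditions suit the control.

Now for next week's job.

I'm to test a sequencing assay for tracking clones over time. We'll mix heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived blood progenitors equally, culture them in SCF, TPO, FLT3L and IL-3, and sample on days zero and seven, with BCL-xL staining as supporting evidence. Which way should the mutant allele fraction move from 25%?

Again two genotypes share one customary setup. My cocktail could be the mutant's taped plate, in which case the fraction might fall and I'd blame a sound assay.

These mutants can survive and cycle better than wild type in SCF plus FLT3L, but give fewer cells with IL-3 present. Reports conflict, and mixtures may behave differently, so I must check the direction myself. I'll add SCF plus FLT3L with and without IL-3, and grow each genotype separately alongside the mixtures, taking bead counts and measuring death. I won't let raised BCL-xL overrule a falling fraction, since survivors can be rich in it while their population loses ground.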